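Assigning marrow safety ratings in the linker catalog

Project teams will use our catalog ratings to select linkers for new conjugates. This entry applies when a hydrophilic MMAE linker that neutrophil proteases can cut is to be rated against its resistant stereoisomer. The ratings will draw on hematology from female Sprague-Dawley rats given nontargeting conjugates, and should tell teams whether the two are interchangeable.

1. Match loading, plasma binding and antibody exposure, so that these cannot explain a difference.
2. Administer vehicle or 10 mg/kg conjugate intravenously on days 1, 8, 15 and 22. Repetition exposes much heavier marrow loss with the sensitive linker.
3. Never award equal ratings from day 8 reticulocytes, because both groups can still look normal.
4. Measure neutrophils and reticulocytes on days 23 and 29, and score sternal and femoral cellularity on day 29, to capture the full course's effect.
5. Assign the ratings from those late measurements.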